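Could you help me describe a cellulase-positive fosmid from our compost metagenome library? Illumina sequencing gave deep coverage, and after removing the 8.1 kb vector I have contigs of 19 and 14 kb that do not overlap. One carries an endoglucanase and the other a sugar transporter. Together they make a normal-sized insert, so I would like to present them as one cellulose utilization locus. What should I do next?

First establish that they are linked. Your circle could run vector, insert A, vector, insert B, with inserts from different organisms. Short-read assembly collapses the identical backbones, and trimming hides the evidence. Size cannot exclude this, since 33 kb plus two backbones is 49.2 kb, within lambda's packaging range of roughly 38 to 52 kb.

Restreak the clone and assemble long reads with the vector retained, requiring reads across each whole backbone into unique flanks. Confirm with an enzyme cutting only once per backbone: two fragments indicate two inserts. Meanwhile, report linkage as unknown.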